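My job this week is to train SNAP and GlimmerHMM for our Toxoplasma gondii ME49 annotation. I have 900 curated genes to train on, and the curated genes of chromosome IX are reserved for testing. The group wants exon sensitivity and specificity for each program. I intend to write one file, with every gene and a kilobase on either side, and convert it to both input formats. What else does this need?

The single file needs rethinking. Identical genes make it feel harmless, but the amount of flanking DNA is a training setting, and these programs react to it differently. With 900 genes, I am in the range where kilobase flanks take up to about ten points off both of SNAP's exon scores relative to 250-base flanks. That can undo the benefit of four times as much training data. GlimmerHMM's exon scores stay nearly level, so part of any gap in my table would be my own doing.

Could I just trim everything to 250? GlimmerHMM's exons would be fine, but near a thousand training genes it gives up roughly five points of per-nucleotide accuracy. A second export is cheaper than that.

I should count an exon only when both ends match, and I shouldn't take comfort from whole-gene accuracy, which scarcely registers SNAP's loss.

I'll export the same 900 genes twice, with 250 bases per side for SNAP and 1,000 for GlimmerHMM, and record the lengths beside the scores.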